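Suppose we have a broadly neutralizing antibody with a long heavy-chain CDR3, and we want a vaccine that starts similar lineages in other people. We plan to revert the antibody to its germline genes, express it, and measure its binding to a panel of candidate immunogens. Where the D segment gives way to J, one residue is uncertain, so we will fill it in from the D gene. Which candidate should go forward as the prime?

That uncertain residue lies in a junction, and junctions are made afresh in every person. The D gene tells you what could be encoded there, and the mature antibody tells you where one lineage ended up. Neither tells you what most vaccinees carry. For loops like that of the HIV antibody PG9, a third amino acid leads by a wide margin at one such position. For another antibody, you have to look.

So take deep repertoires from several unexposed people. Pull out CDR3s of the right length that match your reverted sequence from the D motif onward, allowing anything at the uncertain position. Give each clonotype one vote per donor, and make sure the winner does not depend on any single person. Put that winner into your construct. It is your best bet for screening, though it has not been shown to produce better immunogens.

Remember that real precursors vary at many other junction positions, and a submicromolar binder of your construct may not bind them detectably. Choose your prime from the hits that also bind a varied natural panel.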